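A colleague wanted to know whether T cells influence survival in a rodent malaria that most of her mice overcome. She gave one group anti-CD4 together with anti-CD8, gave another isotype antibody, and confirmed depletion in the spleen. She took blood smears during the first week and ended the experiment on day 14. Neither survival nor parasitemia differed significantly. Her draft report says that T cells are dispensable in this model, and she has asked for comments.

Most people would also begin by removing both subsets, expecting the biggest intervention to produce the biggest effect. That expectation is unsafe. A remaining subset may cause damage once its partner is gone, making single depletion more lethal than double depletion. Support for this comes from one immunodeficient viral model, and results elsewhere differ, so she must check which pattern her malaria follows.

The main repair is to repeat the work with isotype, anti-CD4, anti-CD8, and combined groups side by side, with enough mice to detect the single depletion effects. She should compare each with isotype by log-rank test at 0.05/3, then make corrected comparisons of combined against single depletions.

Her follow-up was also too short, and early smears cannot establish clearance. She should maintain depletion, weigh daily, and measure parasites in survivors until after controls have normally cleared them.

For now, the report can say only that combined depletion had no detectable net effect on survival through day 14. Calling T cells dispensable requires confidence intervals that exclude meaningful effects of all three depletions on survival, recovery, and clearance.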